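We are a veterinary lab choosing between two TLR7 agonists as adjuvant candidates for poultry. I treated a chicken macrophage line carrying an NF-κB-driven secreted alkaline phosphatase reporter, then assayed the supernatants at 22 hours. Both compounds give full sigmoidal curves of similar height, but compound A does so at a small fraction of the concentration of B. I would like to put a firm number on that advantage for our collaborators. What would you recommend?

Get full dose-response curves at more than one incubation time before you send a number. The phosphatase in your supernatant has been collecting since dosing. If one agonist gets going slowly, its EC50 can continue to drop after the other's has steadied, so short incubations flatter the quick compound and long ones flatter the slow one. Even flawless curves from one collection hide this.

Such drift can change a potency gap more than tenfold. The evidence is limited and comes from a different receptor, so check your cells as follows instead of borrowing a correction.

First, prepare parallel plates with the same cell density, medium and compound stocks. Try collections at 8 and 24 hours, keeping substrate development identical. Extend the series enough to catch a 100-fold change in EC50. If the first collection is too faint to establish both plateaus, delay it.

Second, work out A's advantage, EC50_B/EC50_A, for each collection. Then find each agonist's shift, S = EC50(early)/EC50(late). The advantage grows or shrinks by S_A/S_B.

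Third, obtain that factor from several independent experiments and test whether its mean logarithm is zero. If it is not, include further collections to see whether the advantage stabilizes.

Fourth, look upstream of the reporter. Follow a marker such as p65 phosphorylation during the first few hours, using an antibody validated in chicken and a loading control. Treat with each agonist's EC80 so that the doses are equally effective, and note the incubation time behind those values. Any delay leaves the mechanism open, because the more dilute compound may just take longer to enter cells or bind.

Finally, send one figure for the tested interval if the shifts are comparable. If they are not, send the ratios with their times and present none as definitive. If your collaborators cannot wait, warn them that another incubation might give a very different advantage from your 22-hour value.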